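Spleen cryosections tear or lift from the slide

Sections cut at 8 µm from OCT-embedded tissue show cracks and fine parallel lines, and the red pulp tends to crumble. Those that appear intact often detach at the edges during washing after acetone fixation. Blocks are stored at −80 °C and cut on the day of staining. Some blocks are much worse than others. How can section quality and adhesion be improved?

The blocks are most likely too cold when cut, which makes spleen brittle. Equilibrate them in the cryostat for 30 minutes and cut at about −14 to −16 °C. Use a fresh blade and slow, even strokes. Lines parallel to the blade edge suggest cold tissue or loose clamps, while perpendicular ones indicate a nicked blade or anti-roll plate.

For adhesion, use charged slides and air-dry for at least an hour. Fix in cold acetone for 10 minutes, dry for another 20, and wash gently. If lifting persists, try 2% paraformaldehyde for 10 minutes, provided the epitopes tolerate it.

Blocks that still crumble probably froze slowly or dried out, and ice damage shows as holes on H&E. Freeze future samples as blotted 3 to 4 mm slices in dry ice-cooled isopentane, and store them sealed.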